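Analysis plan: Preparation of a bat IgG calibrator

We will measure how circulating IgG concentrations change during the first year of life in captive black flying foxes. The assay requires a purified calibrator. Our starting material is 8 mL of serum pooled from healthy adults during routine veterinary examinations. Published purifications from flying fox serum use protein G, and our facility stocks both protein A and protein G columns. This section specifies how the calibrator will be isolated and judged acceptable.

We will follow the published approach and use protein G. Serum protocols can mislead when they are applied to a recombinant antibody, because its single subclass may bind differently from serum IgG as a whole. Recombinant black flying fox IgG1, for example, also purifies on protein A. Our material is pooled serum and our target is its total IgG, so the published evidence concerns the same kind of sample as ours and applies directly.

The work will proceed as follows.

1. We will clarify the serum by centrifugation, dilute it in neutral binding buffer, filter it, and reserve an aliquot.
2. We will equilibrate the protein G column and load well below its stated capacity, dividing the pool between runs if necessary. All flow-through will be retained.
3. We will wash until absorbance at 280 nm returns to baseline.
4. We will elute with 100 mM glycine, pH 2.7, into tubes containing enough Tris buffer to neutralise each fraction. Peak fractions will be pooled and exchanged into PBS.
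5. We will compare load, flow-through and eluate by immunoblotting for the IgG heavy chain, since albumin obscures that region of a stained serum gel. If appreciable IgG remains unbound, we will reapply it to the regenerated column.
6. We will assess purity by reducing SDS-PAGE and size-exclusion chromatography. Acceptance requires dominant bands near 50 and 25 kDa and a main peak close to that of a human IgG standard.
7. We will estimate concentration from absorbance at 280 nm and confirm that our detection antibody recognises the preparation, because commercial anti-bat reagents vary.

The accepted material will be frozen in single-use aliquots. We will report recovery and purity, and we will use the same batch for every age group so that changes in calibrator cannot be mistaken for changes with age.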